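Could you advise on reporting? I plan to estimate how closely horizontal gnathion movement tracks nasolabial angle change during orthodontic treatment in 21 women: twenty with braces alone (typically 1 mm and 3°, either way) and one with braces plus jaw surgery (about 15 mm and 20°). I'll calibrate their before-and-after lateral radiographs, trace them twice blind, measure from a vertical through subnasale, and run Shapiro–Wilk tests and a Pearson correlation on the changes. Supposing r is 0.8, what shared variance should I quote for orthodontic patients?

Let's draw the points before squaring anything. We have twenty women in a small cloud around zero, spanning a few millimetres and degrees, and one far away at 15 mm and 20°. Pearson's correlation works as a population summary when we have one roughly elliptical cloud, with each person contributing a modest share of the variation. Here we have two different treatments, and one patient supplies roughly 90 percent of the variation in gnathion movement.

Could she produce the whole result? Let's give the twenty standard deviations of roughly 1 mm and 3°, with no correlation whatever. Their sums of squares are about 20 and 180. Adding the surgical patient raises these to about 234 and 561, and contributes a cross-product of about 286. We divide 286 by the square root of 234 times 561 and get roughly 0.79. So we would obtain essentially your value even if the two changes were unrelated under braces alone.

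Careful tracing cannot fix this, because her movement is real. Shapiro–Wilk will very probably reject normality, which flags the trouble without correcting it.

We therefore shouldn't quote 64 percent as the shared variance for orthodontic patients, although it is the square of 0.8. We should recalculate for the twenty braces-only women, report their r with its confidence interval and r², and describe the surgical patient separately, marked on the scatterplot. On these figures their shared variance is likely to be small, possibly near zero, with an interval for r of roughly ±0.45. The pooled value belongs only in a labelled sensitivity analysis.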